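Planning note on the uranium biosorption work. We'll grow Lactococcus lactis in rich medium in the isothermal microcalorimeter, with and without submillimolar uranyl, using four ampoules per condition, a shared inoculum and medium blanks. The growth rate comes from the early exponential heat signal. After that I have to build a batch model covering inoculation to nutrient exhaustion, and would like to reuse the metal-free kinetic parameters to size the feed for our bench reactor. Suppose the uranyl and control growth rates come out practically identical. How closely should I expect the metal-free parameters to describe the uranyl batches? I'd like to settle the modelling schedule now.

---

I start with what the early heat signal measures. Its exponential slope gives the growth rate while nutrients are abundant and little acid has accumulated. Four ampoules, a shared inoculum and blanks should make that comparison sound, so I would believe the equality. But the slope says almost nothing about yield, substrate affinity, maintenance or acid tolerance, and those govern the rest of a batch.

Could equal rates mean that the uranyl is simply unavailable? Phosphate and organic ligands in rich medium bind it strongly, so that is plausible at the start. However, Lactococcus changes its own medium by producing lactic acid. As pH falls and lactate rises, uranium speciation and binding to cells can shift, so early harmlessness need not persist. Uranium is too dilute to strip much phosphate from a well-supplied medium, and radioactive decay heat is negligible, so neither worries me much.

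There is also a kinetic ambiguity. In a Monod description, growth at saturating substrate is nearly independent of the half-saturation constant. Cells could likewise maintain their division rate while spending more sugar per unit of biomass. Either change would leave the early slopes matched while altering the height, timing or decline of the heat peak. Those late features are the ones that matter for sizing a feed.

I would expect the metal-free parameters to describe the early exponential phase well, with a substantial risk that they misdescribe the slowdown and exhaustion. I cannot predict the size of that mismatch, but I am confident that equal initial rates do not bound it. I would schedule a separate uranyl fit now, recording the same ampoules until heat flow returns to baseline and measuring final biomass, pH and residual sugar to anchor the yield and identify why growth stopped. The maximum growth rate can be shared, while the feed calculation should wait for those full curves.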